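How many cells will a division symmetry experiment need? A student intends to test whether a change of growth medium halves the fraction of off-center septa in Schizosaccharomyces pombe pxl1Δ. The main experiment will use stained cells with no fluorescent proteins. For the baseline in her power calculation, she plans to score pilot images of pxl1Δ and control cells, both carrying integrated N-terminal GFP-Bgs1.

A septum records where the ring ended up. Without Pxl1, rings slide until the septum appears. For cell length L and distance d from septum to nearest tip, the resulting percent offset is 100 × (L/2 − d)/L. Let p be the fraction above 10%.

For 80% power at a two-sided 5% level, treating cells as independent, each group needs approximately

n = 7.84 × [p(1 − p) + q(1 − q)]/(p − q)², where q = p/2.

Everything therefore depends on p. GFP-Bgs1 partially suppresses pxl1Δ sliding, so the pilot would be expected to supply too small a p and inflate n. Subtracting the tagged control cannot repair this, since wild type has essentially no misplacement to rescue.

With untagged Bgs1, p is roughly one third, giving about 100 cells per group before allowing for variation between cultures.

She can safely write that the GFP-Bgs1 pilot likely understates the defect. Claiming that the tag stabilizes Bgs1 would go too far. She should plan around one third and refine that value with an untagged pilot.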